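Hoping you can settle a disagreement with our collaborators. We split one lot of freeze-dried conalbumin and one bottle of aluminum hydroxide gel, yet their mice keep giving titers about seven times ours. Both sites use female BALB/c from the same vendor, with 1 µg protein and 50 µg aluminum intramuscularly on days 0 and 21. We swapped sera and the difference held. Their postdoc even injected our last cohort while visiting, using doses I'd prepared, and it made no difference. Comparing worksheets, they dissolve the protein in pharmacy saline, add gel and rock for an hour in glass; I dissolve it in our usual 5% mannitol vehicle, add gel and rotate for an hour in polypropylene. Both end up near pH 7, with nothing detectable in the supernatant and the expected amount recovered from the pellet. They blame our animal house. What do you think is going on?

My best bet is dose preparation, particularly the lack of salt in your mannitol vehicle. The serum swap clears the assay and the visit clears injection technique, but because you prepared those doses, nothing yet separates formulation from housing. I would consider these causes, in order:

1. The vehicle changes the adsorbed product. Mannitol supplies no ionic strength, and aluminum hydroxide in low salt can bind nearly all the protein yet immunize poorly, so matching pH and adsorption does not make your doses equivalent. Salt screens particle charge and promotes flocculation of the gel, which may explain the difference, though the mechanism is unproven and the effect needs checking with conalbumin. The fix would be to switch to their saline, aiming for about 140 mM NaCl after adding gel, and recheck adsorption. Check also whether your usual vehicle contains anything the worksheet omits, such as phosphate or surfactant.

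2. Their doses contain extra adjuvant in the form of endotoxin. Pharmacy saline is an unlikely source, but reused glassware can carry it even after autoclaving. Test a blank taken through each process without gel, which binds endotoxin and hides it from supernatant assays. Baking glass at 250 °C for at least 30 minutes removes it.

3. The animal houses really differ. Microbiota, infections, diet and stress can all shift titers, but I would pursue these only if the gap survives identical doses.

To settle it, have each site immunize with both sites' preparations, using six to eight mice per group and reading all day 35 sera together. Ship doses refrigerated, never frozen, and match their age at injection. If titers follow the preparation, it is one of the first two causes. If they follow the site, your collaborators are right, and you should compare health reports and husbandry.

At your site, add a group made with pharmacy saline in your usual polypropylene tubes. If that restores titers, the vehicle is the answer. If only their doses work and the blanks are clean, copy their glass and rocking too.

Meanwhile, make both versions and compare settling and microscopic appearance, which takes an afternoon. Resuspend before drawing every dose, because different settling rates can change how much each mouse receives.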